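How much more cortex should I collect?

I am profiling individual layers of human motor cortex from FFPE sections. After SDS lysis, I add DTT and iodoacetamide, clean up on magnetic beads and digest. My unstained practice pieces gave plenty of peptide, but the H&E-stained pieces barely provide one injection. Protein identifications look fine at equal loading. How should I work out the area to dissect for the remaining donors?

An area calculated from those yields could be several times too large. Reducing and alkylating in H&E lysate can waste up to 80% of your potential peptide, likely through eosin, and equal loading disguises it.

Reorder the preparation instead. Bind the untreated lysate to beads at roughly 70% acetonitrile, do two 70% ethanol washes and an acetonitrile wash, and then resuspend, reduce, alkylate and digest. Recovery should approach unstained levels. Evidence is limited, so measure peptides from matched stained and unstained spares in both orders before choosing your area.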